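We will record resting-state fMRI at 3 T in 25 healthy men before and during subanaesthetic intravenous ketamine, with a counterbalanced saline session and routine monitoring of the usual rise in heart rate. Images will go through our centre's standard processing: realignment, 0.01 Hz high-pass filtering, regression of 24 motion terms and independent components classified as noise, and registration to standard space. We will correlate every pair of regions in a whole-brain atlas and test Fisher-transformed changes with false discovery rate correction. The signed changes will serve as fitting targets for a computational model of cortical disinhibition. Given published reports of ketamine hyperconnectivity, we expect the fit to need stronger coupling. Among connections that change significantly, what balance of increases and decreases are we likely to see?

A correlation measures the share of two regions' fluctuations that is common to both. Disinhibition can increase firing without increasing that share, and more locally generated, irregular activity would lower it. The mechanism therefore does not guarantee hyperconnectivity.

The saline session controls for time in the scanner, and the motion terms reduce movement effects. Saline does not reproduce ketamine's cardiovascular effects, however. Drug-related changes in pulsation, breathing and movement can add variance shared across regions, producing apparent hyperconnectivity wherever they are left in the data.

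Here much of that variance will be removed. The high-pass filter suppresses the slow common drift during infusion, and component regression removes structured vascular and motion signals. Cleaning may also act unequally: if more components are labelled as noise under ketamine, more of any neural signal sharing their time courses goes with them. An expectation of hyperconnectivity therefore need not carry over to this pipeline.

There is no global signal regression to centre the correlations near zero and force a rough balance of signs, so changes can run mostly one way. Global respiratory fluctuations could survive cleaning and favour increases. A higher mean heart rate, though, does not itself add slow shared variance, and often accompanies lower heart-rate variability, which could reduce it. With several sources of increases suppressed, what remains is likely to be weaker slow synchrony against continuing local noise. False discovery rate correction will retain any such consistent shift, whether its origin is neural, vascular or procedural.

The best expectation, held with moderate confidence and without a defensible exact ratio, is that decreases will predominate, with relatively few increases. The fit may consequently favour weaker coupling, so leave that parameter free in both directions, and compare the drug contrast with and without component regression before interpreting its sign as cortical.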